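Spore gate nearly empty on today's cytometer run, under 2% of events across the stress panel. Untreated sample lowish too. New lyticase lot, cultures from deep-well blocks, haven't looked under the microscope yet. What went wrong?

My best bet is that the cultures sporulated poorly in the deep-well blocks, since the untreated sample is low too. The lyticase is a close second if that sample was also digested. Before rerunning anything, look at leftover culture and its digest under phase contrast, and count about 200 cells in each. What you see should separate three causes.

1. If the undigested culture has few asci, sporulation failed, probably from poor aeration. Meiosis needs respiration, and cells settle easily in deep wells. Try 300 to 500 µL per 2 mL square well, with a breathable seal, at 800 to 1,000 rpm on a small-orbit shaker, and humidify to limit evaporation. On an ordinary shaker, use 24-well blocks or flasks filled to a tenth of their volume.

2. If there are plenty of asci but few free spores after digestion, suspect the new lot. Intact tetrads and clumps mean underdigestion or poor dispersal, and they fall outside a single-spore gate. Dark, damaged spores suggest overdigestion, which is less likely. Compare the units per mg between lots, then try 0.5, 1, 2 and 4 times your usual dose on a well-sporulated culture, alongside the old lot if you have any.

3. If the digest is full of bright single spores, check the gate and threshold. Debris can swamp the event count, or changed settings can move spores out of the gate. Compare ungated plots and spores per µL with your last good run, and reset the gate on a known good prep.

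Free spores also stick to plastic, so include about 0.01% Triton X-100 and sonicate briefly before running.

If the asci are there, you can probably rescue the experiment by digesting leftover culture. If not, repeat with a flask control beside the block, and confirm sporulation by eye before harvesting. I wouldn't read today's numbers as a stress effect until the untreated sample is back to normal.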